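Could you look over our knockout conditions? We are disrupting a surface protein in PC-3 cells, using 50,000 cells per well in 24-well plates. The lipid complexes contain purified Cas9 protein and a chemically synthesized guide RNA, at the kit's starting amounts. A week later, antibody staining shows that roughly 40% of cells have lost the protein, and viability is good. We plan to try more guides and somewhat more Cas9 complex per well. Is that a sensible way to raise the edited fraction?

Yes, go ahead. With PC-3, the time to question a higher dose is when the cargo is plasmid. These cells mount an interferon response to foreign DNA, and a steep cut in plasmid at unchanged lipid can increase the share that express it. You are delivering protein and synthetic RNA, so there is no transfected DNA for sensors such as cGAS to detect. Ordinary editing optimization applies.

Begin with the guide, since that often matters most. Choose three targeting an early coding exon shared by the relevant isoforms. Assemble each with Cas9 at about equimolar amounts, or with a slight excess of guide, and deliver them under your present conditions.

Next, test the best guide at the starting dose and at twice that dose, adjusting lipid as the kit directs. Use triplicate wells and include a nontargeting guide.

Stain after a week again so that existing protein has time to turn over, and count live cells. Keep the condition with the most viable negative cells, then confirm editing by sequencing the target site.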